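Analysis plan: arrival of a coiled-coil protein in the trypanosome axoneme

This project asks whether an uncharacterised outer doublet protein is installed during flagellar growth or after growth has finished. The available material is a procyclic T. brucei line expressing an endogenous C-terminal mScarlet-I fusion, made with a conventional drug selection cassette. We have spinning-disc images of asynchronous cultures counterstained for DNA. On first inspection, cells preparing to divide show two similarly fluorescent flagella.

Timing will not be assigned from the existing line alone. Its cassette displaces the native 3′ untranslated region (UTR), and its tag may alter interactions. Such fusions can localise properly yet lose a real bias towards mature flagella. Support for this effect is sparse, so we will test for it directly.

The primary comparison will be with an N-terminal mScarlet-I line whose 3′ UTR is unchanged. A larger sample cannot substitute for this line, because every cell shares its construct's bias.

We will score cells with one nucleus, two kinetoplasts and two flagella, treating very faint cells as uninformative. The outcome is (new intensity / new length) / (old intensity / old length), after background subtraction, with the posterior flagellum classed as new. It will be plotted against new flagellum length by construct.

Values close to one for both fusions will support installation during growth. Low values for only the N-terminal fusion will indicate possible masked late installation. Any disagreement will be referred to immunofluorescence of wild-type cells, and conclusions will be restricted to the fusions until it is resolved.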